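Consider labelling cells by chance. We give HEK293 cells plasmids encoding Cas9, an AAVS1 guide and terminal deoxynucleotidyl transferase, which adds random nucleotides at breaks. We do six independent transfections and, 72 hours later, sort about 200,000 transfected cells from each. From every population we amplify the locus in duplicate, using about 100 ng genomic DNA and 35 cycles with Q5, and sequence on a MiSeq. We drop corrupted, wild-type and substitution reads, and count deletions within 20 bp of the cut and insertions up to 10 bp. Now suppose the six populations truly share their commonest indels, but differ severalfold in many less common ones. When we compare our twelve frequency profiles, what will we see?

The detail to notice is the 100 ng of template, because the number of molecules entering each PCR limits how well we can measure an uncommon indel. That mass holds roughly 30,000 copies of the locus. An allele carried by 1% of them starts from about 300 molecules and has a sampling error of roughly 6%, while one at 0.1% starts from about 30 and has an error near 20%. Provided we collect some tens of thousands of reads per library, which is easy on a MiSeq, both errors remain small beside a severalfold difference.

Could PCR and sequencing errors that survive filtering make our duplicates as different as separate populations? They would have to create false indels at frequencies comparable to the real ones, and do so erratically between reactions. But Q5 makes few errors even over 35 cycles, and both its errors and the MiSeq's are mostly substitutions, which we discard. False indels near the cut are much rarer and tend to recur at the same positions in every library. A miscalled base within a real insertion can create a spurious variant, but only at a small fraction of its parent's frequency. This noise affects the extreme tail, where alleles have just a handful of reads, and is too small to erase the differences above it.

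We will therefore see the twelve profiles fall into six matching pairs. All will look broadly alike in their tallest peaks, since they share the commonest indels, and correlations of raw frequencies will be high throughout. When we compare log frequencies of the adequately counted alleles, duplicates will lie close to the diagonal, while separate transfections will show many alleles displaced severalfold. Each profile's nearest neighbour should be its own duplicate, giving every population a reproducible fingerprint in its less common indels.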